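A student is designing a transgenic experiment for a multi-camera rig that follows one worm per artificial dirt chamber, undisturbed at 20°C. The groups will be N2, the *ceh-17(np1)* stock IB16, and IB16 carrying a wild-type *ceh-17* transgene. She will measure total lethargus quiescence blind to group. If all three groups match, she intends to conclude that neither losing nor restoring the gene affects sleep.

**1. Outcrossing the mutant is the most important change to make. Why, and how is it done?**

IB16's genetic background suppresses the loss of quiescence caused by *np1*, so its totals can leave the transgene nothing obvious to restore. Outcrossed mutants are less quiescent than wild type, sleeping in shorter bouts and moving in longer ones.

She should check the mutant and control for *fln-2(ot611)*, a nonsense allele present in IB16, using allele-specific PCR. She should then backcross over several generations to a wild type that lacks it, selecting animals that retain *np1* and have lost *ot611*. Wild type, the stock and the new line should be filmed side by side.

**2. What can her cameras reveal before the crosses are finished?**

They can reveal a defect in how sleep responds to activity. She should capture one frame every 2 seconds and call a worm quiescent whenever it moves less than 1% of its body size between frames. Quiescent stretches longer than 6 seconds count as sleep bouts, and everything else counts as motion bouts.

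Next she should match each sleep bout to the preceding motion bout, test whether longer motion predicts longer sleep, and compare that relationship with N2's. Wild type shows this lengthening, but it is undetectable in the mutant both before and after outcrossing.

**3. Is outcrossing certain to solve the problem?**

For IB16 in these chambers, at this temperature and without disturbance, it does uncover the deficit. That is no guarantee for other arenas, other alleles, stress-induced sleep or rebound after forced waking, where she would need to compare backgrounds afresh. Removing *ot611* alone is not a sure fix either, because the masking has not been traced to a particular variant. She should therefore keep backcrossing even if the allele disappears after the first round.

Her conditions are ones in which outcrossing works, so she should make the outcrossed line and test the transgene in it.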